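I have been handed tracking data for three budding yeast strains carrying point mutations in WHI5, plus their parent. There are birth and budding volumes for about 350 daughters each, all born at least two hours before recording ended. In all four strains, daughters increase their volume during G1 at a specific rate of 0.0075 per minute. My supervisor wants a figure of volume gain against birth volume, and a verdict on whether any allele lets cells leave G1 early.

Can volume gain answer a question about leaving early? Log gain is ln(V_bud/V_birth) = μT, so it reflects both the specific growth rate and the time in G1. That causes trouble when strains grow at different speeds. A slower daughter waits about as long as a faster one of the same birth size, adds less, and appears to have lost an inhibitor. In that case I would need to score minutes.

Here, though, μ is 0.0075 per minute in every strain. Log gain is simply duration multiplied by a shared constant, and converting it would change neither the ranking nor the tests. The requested figure will do the job.

I will plot log gain against birth volume and compare each allele with the parent within shared birth-size bins, since small newborns normally grow more before budding. I will average the differences in medians and combine the per-bin rank-sum tests. The sample sizes and follow-up time are adequate. If an allele reliably gains less at the same birth size, I will report that it buds early.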